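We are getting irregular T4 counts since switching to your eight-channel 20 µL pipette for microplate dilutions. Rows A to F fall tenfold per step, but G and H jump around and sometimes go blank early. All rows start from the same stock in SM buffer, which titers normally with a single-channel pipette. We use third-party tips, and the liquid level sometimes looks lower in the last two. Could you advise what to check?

The low levels suggest that the tips are sealing poorly on channels G and H. Short transfers compound at each step, explaining the early blanks.

Seat fresh tips with even pressure, draw up 20 µL of water and hold the pipette upright for 20 seconds, watching for unequal levels or drips. Repeat with the manufacturer's recommended tips. If that cures it, change tips. Also keep the head level, so every tip stays submerged.

If G and H still misbehave, their seals or nozzles may be damaged. Weigh ten deliveries from each against channel A, expecting about 20 mg apiece, and request service if they are low or erratic.

Meanwhile, use channels A to F or your single-channel pipette, and repeat any titers that relied on G or H.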